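Can a preparation look sound and still conceal much of what it holds? A fish retina can. Jelly left on its centre keeps the underlying nerve cells from staining properly, probably depressing the peak count, while the margins look normal. A reassuring check says little about places that the reagent had trouble reaching.

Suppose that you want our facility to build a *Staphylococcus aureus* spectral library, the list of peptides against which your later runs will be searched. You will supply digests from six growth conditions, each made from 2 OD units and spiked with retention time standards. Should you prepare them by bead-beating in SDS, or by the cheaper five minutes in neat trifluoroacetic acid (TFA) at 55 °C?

These options differ in whether a dense outer layer is broken by force or left for a reagent to cross. Wherever such a layer resists, the material behind it is underrepresented. The bacterial wall may hamper acid much as jelly hampers stain, though this has not been demonstrated. Every peptide missed at this stage would also be missed in each later search against your library.

We recommend bead-beating. TFA serves several other bacteria well, but with *S. aureus* you may get only a third as many peptides. Complete killing and a normal protein yield are no more protection than the retina's tidy margins. Heat each pellet in 500 µL of 2% SDS at 95 °C for 10 minutes, then beat with 0.1 mm silica beads at 6.5 m/s, three times for 45 seconds. Spin, and clean up 20 µg on SP3 beads before digestion. To qualify TFA for your strain, send triplicates of both preparations from one culture so that we can compare peptide identifications.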